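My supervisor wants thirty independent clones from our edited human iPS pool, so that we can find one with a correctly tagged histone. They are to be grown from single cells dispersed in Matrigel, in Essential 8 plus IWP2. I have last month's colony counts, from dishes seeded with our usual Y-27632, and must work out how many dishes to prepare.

Most people would simply scale up from those counts. But that probably budgets for avoidable death, because Y-27632 alone does not rescue sparse embedded cells in albumin-free Essential 8. I will add 1% serum albumin alongside 10 µM Y-27632 for the first 24 hours, then continue without the albumin, keeping IWP2 throughout. Survival should resemble that with 10% CloneR. Since laboratories disagree about the benefit, I will first compare triplicates with and without albumin. Then I will divide thirty by the new yield per dish and add spares.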